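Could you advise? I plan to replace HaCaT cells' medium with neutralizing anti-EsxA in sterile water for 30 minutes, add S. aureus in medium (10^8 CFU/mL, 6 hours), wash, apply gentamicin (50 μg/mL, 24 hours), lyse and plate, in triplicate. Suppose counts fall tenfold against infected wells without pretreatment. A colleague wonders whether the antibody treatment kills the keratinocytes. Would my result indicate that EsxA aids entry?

Gentamicin protection counts bacteria sheltered inside intact cells, so it depends on how many keratinocytes survive. Your colleague's worry is justified because of the vehicle: thirty minutes in water will swell and rupture many HaCaT cells. These will wash away or admit gentamicin, while your comparison wells stay intact. That alone could give a tenfold drop, so the result would not show that EsxA aids entry.

Dilute the antibody in medium, keep it present during infection, and compare with an isotype control in the same vehicle. Confirm similar viable cell numbers, and plate after roughly one hour of infection and one of gentamicin, since your longer schedule also measures intracellular survival.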